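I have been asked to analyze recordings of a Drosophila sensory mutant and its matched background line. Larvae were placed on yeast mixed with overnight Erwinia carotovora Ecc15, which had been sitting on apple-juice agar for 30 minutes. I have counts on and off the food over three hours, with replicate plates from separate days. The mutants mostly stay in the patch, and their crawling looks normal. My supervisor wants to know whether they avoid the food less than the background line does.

Before I blame the genotype, could the food have lacked its cue? That happens on plain agar or agarose, where overnight Ecc15 apparently fails to resume metabolism even in yeast paste. But these patches had half an hour on apple-juice agar, a nutrient substrate that supports the response. I have no reason to redo the plates.

I will calculate the fraction off the food for each plate, plot both time courses, and compare genotypes while accounting for experimental day. If the mutants reliably leave less, I will report reduced avoidance.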